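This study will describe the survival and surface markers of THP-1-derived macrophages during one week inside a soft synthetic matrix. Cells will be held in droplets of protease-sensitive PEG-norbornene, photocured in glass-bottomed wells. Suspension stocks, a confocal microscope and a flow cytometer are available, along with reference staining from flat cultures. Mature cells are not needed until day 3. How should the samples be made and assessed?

Cast the droplets while the cells are still monocytes, and add PMA afterward. The familiar sequence of differentiating on plastic, harvesting and embedding can leave few THP-1 macrophages alive in a gel that monocytes tolerate. The cause has not been determined.

**Pilot.** Laboratories do not all see the same outcome, so first make about three droplets by each sequence. Record viability before casting and on days 1 and 3, and return some harvested macrophages to plastic. If the replated cells also die, revise the harvest or PMA treatment. If neither sequence works, revisit the gel and cure.

**Casting.** Mix monocytes to 5 million/mL in a precursor of 7 mM norbornene groups on eight-arm PEG, 5 mM degradable linker thiols, and 2 mM each of laminin-derived adhesion peptide and LAP. Apply 10 mW/cm² of 365 nm light for 2 minutes. Make enough droplets for each staining day and for flow cytometry.

**Differentiation.** Cover each droplet with 500 µL of RPMI culture medium plus 200 nM PMA for 72 hours. Reserve a control set without PMA. Give two washes before any subsequent stimulus.

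**Survival.** Image live/dead stains on days 1, 3 and 7. For each droplet, divide live cells by all cells counted, and report live cells per imaged volume too.

**Identity.** Pool four droplets in 1 mL of collagenase at 300 U/mL, and digest at 37°C for no more than 30 minutes. Collect the cells at 150 × g for 5 minutes. Run flow cytometry for CD11b and CD68, using the untreated set as the baseline and plastic-differentiated macrophages as the positive reference.

Adopt the monocyte-first preparation if viability stays high through day 7 and the markers rise above baseline.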